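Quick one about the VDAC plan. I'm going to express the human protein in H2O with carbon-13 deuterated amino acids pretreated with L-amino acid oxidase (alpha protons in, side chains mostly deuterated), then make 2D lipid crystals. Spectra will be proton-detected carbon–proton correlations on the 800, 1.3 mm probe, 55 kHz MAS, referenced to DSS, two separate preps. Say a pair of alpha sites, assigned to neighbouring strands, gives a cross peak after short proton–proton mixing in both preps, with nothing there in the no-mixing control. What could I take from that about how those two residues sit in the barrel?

The obvious reading is that those two alpha protons are close in space and the residues lie directly opposite each other on adjacent strands. In an antiparallel sheet, the alpha protons of a non-hydrogen-bonded pair point at each other, roughly 2.3 Å apart. Sequential alpha protons are more like 4.3 Å apart, so short mixing strongly favours the cross-strand contact. The blank no-mixing control shows that the peak needs proton–proton transfer, and the second prep shows that it is reproducible.

What could undo that is poor resolution. If 55 kHz left enough dipolar broadening to merge alpha signals, you might attribute the peak to the wrong pair. That would be a real concern in a fully protonated protein of this size, but your labelling removes most side-chain protons, including the beta protons that couple strongly to the alpha sites. Amide protons remain, but with the network thinned this much, 55 kHz on an 800 is adequate, and the carbon dimension separates the sites further. Residual broadening would mainly cost you sensitivity, and it would not create transfer between distant protons.

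So the straightforward reading holds. The two residues are cross-strand neighbours, most likely a non-hydrogen-bonded antiparallel pair, with their side chains on the same face of the barrel wall. That fixes the local register of the two strands, and you can use it as a short distance restraint.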